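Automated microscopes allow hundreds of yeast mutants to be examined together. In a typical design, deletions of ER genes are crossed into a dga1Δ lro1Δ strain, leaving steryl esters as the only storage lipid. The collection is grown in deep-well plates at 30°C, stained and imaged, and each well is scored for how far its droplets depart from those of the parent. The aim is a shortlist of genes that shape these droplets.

Grow the plates at 37°C for 24 hours before imaging. At 30°C this background has such sparse, small droplets that even a seipin deletion may miss the shortlist. Warming increases steryl ester stores and droplet number, making that defect conspicuous. Put parent and sei1Δ wells on every plate, keep a 30°C copy, and confirm that cultures reach stationary phase and survive. Accept negatives only when the warmed parent gains droplets and sei1Δ stands out. Genes outside the seipin complex may respond differently, so compare size distributions at both temperatures.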